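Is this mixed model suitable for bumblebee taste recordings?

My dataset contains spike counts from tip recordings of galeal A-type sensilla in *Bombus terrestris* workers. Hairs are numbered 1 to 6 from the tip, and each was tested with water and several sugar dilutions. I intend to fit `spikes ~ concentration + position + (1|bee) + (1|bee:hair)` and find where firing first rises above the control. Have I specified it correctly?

The random effects are fine, but the rows going into the model need changing. Filter to positions 1–3 for all bees.

Your formula gives each position a fixed offset across concentrations. Positions 4–6, however, have extra water-evoked firing that fades as solute is added. Assuming your sugar suppresses it as lactose does, falling water activity masks rising sugar activity, and the first significant increase can come too late. Subtracting the control has the same flaw. Nor can you sort those spikes out, as they may come from the sugar neuron itself.

On the filtered data, run `spikes ~ factor(concentration) + (1|bee) + (1|bee:hair)` and inspect residuals to select an error family. Contrast each dilution with water, using an adjustment such as Holm's. State the lowest one with a significant increase and the dilution just below it.

The evidence behind this selection is narrow, so confirm from your water rows that positions 1–3 are quietest before examining the sugar rows. If you can record again, a lactose series will show how their own background changes.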